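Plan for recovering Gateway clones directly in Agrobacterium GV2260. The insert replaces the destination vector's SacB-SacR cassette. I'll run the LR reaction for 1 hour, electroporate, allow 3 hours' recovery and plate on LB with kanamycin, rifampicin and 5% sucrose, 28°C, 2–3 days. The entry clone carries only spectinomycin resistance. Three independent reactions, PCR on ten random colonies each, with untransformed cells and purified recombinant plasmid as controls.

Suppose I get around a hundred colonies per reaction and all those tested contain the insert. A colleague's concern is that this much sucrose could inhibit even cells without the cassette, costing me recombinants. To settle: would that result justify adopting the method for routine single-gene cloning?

Yes, that result would justify adopting the method for routine single-gene cloning, provided the untransformed cells give no colonies and the purified recombinant plasmid gives healthy ones.

The job needs only one or two correct clones per construct, and about a hundred colonies per reaction is a large surplus. Thirty positives out of thirty puts the true positive fraction above roughly 90% with 95% confidence, and three independent reactions show that the yield is repeatable. The selection also makes sense: kanamycin excludes cells carrying only the entry clone, while sucrose removes those with unreacted destination vector.

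Could sucrose be costing some recombinants? To change the decision, it would have to leave too few colonies to work with, and the hundred counted are already the survivors on 5% sucrose. Even if half had been lost, recovering them would only add colonies that nobody would pick. At about 0.15 M, this sucrose is also a mild osmotic load, and Agrobacterium without sacB readily uses it as a carbon source. Such losses could matter for a library, where each colony may represent a different sequence, but here the recombinants are all the same construct. No sucrose titration is needed.

Keep the one-hour reaction, three-hour recovery and plates as planned. For each new gene, pick two or three colonies after 2–3 days at 28°C, confirm the insert by PCR, and streak and store a positive clone.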